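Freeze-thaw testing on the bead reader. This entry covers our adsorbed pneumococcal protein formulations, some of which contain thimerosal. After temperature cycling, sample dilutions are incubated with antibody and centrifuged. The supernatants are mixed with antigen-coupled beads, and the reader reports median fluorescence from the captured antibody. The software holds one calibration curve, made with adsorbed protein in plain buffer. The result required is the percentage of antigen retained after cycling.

1. Reserve uncycled material from every formulation at 4 °C, preservative included. Thimerosal accompanies the supernatant and may reduce peak fluorescence and change slope, which the stored calibration could misread as extra antigen.
2. Dilute reserved and cycled material identically in one run, so interference matches.
3. Overlay the uncycled curves, because this effect is unconfirmed on beads.
4. Fix each sample's logistic plateaus and slope from its own reserve, since comparing midpoints requires a shared shape.
5. Report 100 × reserve midpoint concentration/cycled midpoint concentration, because antigen loss raises the midpoint.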